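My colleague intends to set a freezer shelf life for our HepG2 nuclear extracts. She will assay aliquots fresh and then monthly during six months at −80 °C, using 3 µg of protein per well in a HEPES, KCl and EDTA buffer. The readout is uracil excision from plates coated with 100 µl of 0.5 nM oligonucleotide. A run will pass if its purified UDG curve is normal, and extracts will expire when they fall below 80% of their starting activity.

What stands out is that 3 µg of crude extract will meet very little immobilized substrate with no competitor DNA. Under those conditions even fresh HepG2 extract looks almost inactive. Her baseline would be near background, making 80% of it meaningless, yet every run would pass because purified UDG works normally. More extract would depress cleavage further, and less would leave it faint and irregular.

She should include 1 µg/ml herring sperm DNA in all samples and standards, beginning with the fresh aliquots. If the block comes from nuclear proteins covering the lesion, the added DNA gives them somewhere else to bind. In any case, it greatly raises measured activity without inhibiting the purified enzyme.

With competitor, 3 µg lies inside the proportional range, which reaches at least 4 µg. She can confirm this with a short titration and lesion-free controls on the first day, then hold conditions fixed and divide each month's calibrated activity by the fresh value. That baseline cannot be collected later, so I recommend changing the buffer before she prepares the extracts.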